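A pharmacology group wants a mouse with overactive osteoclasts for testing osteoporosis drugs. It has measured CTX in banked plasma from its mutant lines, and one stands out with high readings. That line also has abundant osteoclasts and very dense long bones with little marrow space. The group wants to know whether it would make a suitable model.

Most people would read high CTX as vigorous osteoclasts. But roughly, CTX ∝ N × r, where N is cell number and r is resorption per cell. Extra bone can carry more cells, so CTX may double even as r collapses.

Likewise, TRAcP 5b ∝ N × s, where s is secretion per cell. Dividing gives r/s, which misleads if one defect lowers both.

Therefore r must be measured directly in every candidate line. Grow mutant and littermate osteoclasts on bone slices, from spleen when bone fills the marrow, and calculate r = resorbed area ÷ osteoclast count.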